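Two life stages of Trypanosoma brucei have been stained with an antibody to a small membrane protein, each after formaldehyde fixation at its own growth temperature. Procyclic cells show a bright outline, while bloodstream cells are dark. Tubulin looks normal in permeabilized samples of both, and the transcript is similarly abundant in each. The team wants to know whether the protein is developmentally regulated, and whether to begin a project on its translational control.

Calling this protein procyclic-specific could mistake a difference in antibody access for a difference in expression. Roughly, signal above background equals the amount of protein multiplied by the fraction that antibodies can reach and by a detection factor. Matched staining and imaging cancel the last term, leaving:

signal ratio ≈ abundance ratio × accessibility ratio.

Brightness therefore tracks abundance only if access is comparable. Bloodstream cells carry a variant surface glycoprotein (VSG) coat, which procyclics lack. At 37°C, formaldehyde appears to join mobile VSG molecules into a roof over shorter proteins, so access can approach zero in just one stage. Tubulin staining survives this and gives no warning. Because the roof is protein, extracting lipids with Triton cannot lift it.

Access must thus be preserved at the moment of fixation. A cold coat seems to set with openings, which makes prior chilling of the bloodstream cells the essential step.

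1. Have the centrifuge at 4°C. Keep 6% paraformaldehyde on ice, along with PBS (pH 7.5) containing 40 mM sucrose and 10 mM glucose. The glucose guards against VSG shedding.
2. Tip the culture straight into five volumes of this buffer, spin, and wash away serum in the cold.
3. Gently take up the pellet in ice-cold buffer, double the volume with fixative, and incubate for 10 minutes at 0°C.
4. Rinse twice with cold buffer and let the cells adhere to poly-lysine.
5. Block for one hour in 5% BSA plus 0.1 M methylamine and stain, both at room temperature.

Process 37°C-fixed cells in parallel, testing each preparation with and without 0.1% Triton at the same settings. Include ISG-70 to report on access beneath the coat, alongside VSG and tubulin.

If specific signal appears after cold fixation, the original images provide no case for translational control. Continued darkness is less decisive, because this model is inferred from sparse, qualitative evidence. Check with an immunoblot of both stages before committing to the project.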